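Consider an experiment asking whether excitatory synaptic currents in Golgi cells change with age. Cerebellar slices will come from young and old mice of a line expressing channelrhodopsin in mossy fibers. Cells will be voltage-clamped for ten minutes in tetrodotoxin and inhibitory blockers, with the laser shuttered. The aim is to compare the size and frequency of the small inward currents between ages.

Small currents can mislead when they follow near-threshold flashes at mouse mossy fiber to Golgi cell synapses and are read as a fiber's full response. That effect varies among laboratories and calls for a local comparison of dim, plateau and unlit trials. Here, however, the shutter is closed and tetrodotoxin blocks spikes. The events are ordinary miniature currents, and none stands in for an evoked response. Detect them with the same criteria at both ages, calculate amplitude and frequency for each cell, and compare the groups as usual.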